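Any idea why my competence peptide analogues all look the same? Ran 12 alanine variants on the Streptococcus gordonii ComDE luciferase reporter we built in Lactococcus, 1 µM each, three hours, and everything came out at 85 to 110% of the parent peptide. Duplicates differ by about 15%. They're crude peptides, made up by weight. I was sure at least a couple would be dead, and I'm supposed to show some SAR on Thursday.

You're probably saturating the reporter. Competence peptides often work at low nanomolar concentrations, so at 1 µM even a badly weakened variant can look normal. Your spread is about the size of your noise.

Run the parent and all variants in tenfold steps from 1 µM to 0.01 nM, in duplicate across two plates, with parent and vehicle on each. Read at 30, 60 and 120 minutes too, as three hours may hide differences. If vehicle matches the parent, fix the reporter background first.

For Thursday, show approximate EC50 shifts as preliminary SAR. Crude peptide content varies, so disregard differences below about threefold and check interesting variants by LC-MS. If time is tight, titrate the parent and compare everything at its EC50.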